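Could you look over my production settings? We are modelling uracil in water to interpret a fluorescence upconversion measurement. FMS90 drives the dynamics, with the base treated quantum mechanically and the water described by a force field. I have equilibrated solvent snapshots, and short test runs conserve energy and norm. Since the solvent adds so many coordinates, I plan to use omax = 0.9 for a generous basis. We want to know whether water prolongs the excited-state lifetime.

Change omax to 0.5 first, because your setting could create the very slowdown you are looking for. Adding solvent leaves FMS90's acceptance rules intact. The back-propagated child must overlap existing functions by less than omax, but it must also overlap its parent by more than omax at birth. Demanding 0.9 can exclude children needed to carry population away, and your conservation checks would not notice. Dropping to 0.1 can exclude them as duplicates instead.

Next, run a few solvated pilots with a low csthresh, plot the coupling magnitude, and choose a threshold that catches each peak as it starts to rise. Take particular care here, since this choice can affect the lifetime most. Use the standard widths and a poptospawn no greater than 0.01.

Then rerun a subset of snapshots, with the same momenta, at omax values of 0.4 and 0.6. Support for that interval is limited, so confirm it for your solvated system. If the populations separate, count successful spawns and identify the test behind each failure.

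Finally, treat isolated uracil the same way before attributing any difference to water.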